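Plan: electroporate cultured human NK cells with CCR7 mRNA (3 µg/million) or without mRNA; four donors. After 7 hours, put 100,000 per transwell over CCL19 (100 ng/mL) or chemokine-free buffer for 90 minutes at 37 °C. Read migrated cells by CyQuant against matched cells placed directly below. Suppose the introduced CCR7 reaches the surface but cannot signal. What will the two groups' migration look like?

A receptor that cannot signal cannot steer a cell, so I'm looking for anything else that could separate the groups. Both get the pulse, membrane and buffer, but only one gets RNA. Could that load reduce viability or shift native receptors? It would have to impair motility or alter native CCR7 appreciably within seven hours. This is an ordinary dose, and with reasonably clean, capped mRNA, I expect the shared pulse to cause most of the stress.

CyQuant dye can also bind RNA, and the dose amounts to 3 pg per cell against roughly 6 pg of DNA. But only a small fraction enters, and each group's matched reference cancels any extra brightness.

Could the silent receptor soak up CCL19? At roughly 11 nM, the lower well holds a few trillion molecules, whereas a generous 100,000 receptors per cell gives ten billion sites. That is too few to flatten the gradient.

I therefore expect the two groups to migrate about equally. Both should show low background movement towards buffer, and any increase towards CCL19 should be similar in each, reflecting native CCR7. That increase will probably be small, since most cultured NK cells carry little of it.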